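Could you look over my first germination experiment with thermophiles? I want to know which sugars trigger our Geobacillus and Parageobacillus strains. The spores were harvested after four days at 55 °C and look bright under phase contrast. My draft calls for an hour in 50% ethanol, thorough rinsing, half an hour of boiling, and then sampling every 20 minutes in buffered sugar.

Delete either the ethanol or the boiling from your draft. The ethanol cleanup already activates these spores, and boiling afterwards can remove nearly the whole sugar response, despite the rinsing. Responsive strains would then look negative.

To keep ethanol, use 50% for one hour at 25 °C, wash four times with water and go straight to the assay. To keep boiling, purify with water alone, hold at 100 °C for 30 minutes and cool on ice. You do need one of these, because spores that are merely water-washed stay unresponsive.

Postpone the frequent sampling until you have a working treatment. Few strains have been examined, so divide three independent preparations of each of yours among no treatment, ethanol, heat, and ethanol followed by heat. Hold them at 55 °C with and without 100 mM glucose. At the start and after four hours, record the dark or grey fraction of 100–150 spores, treating anything under about 5% as below quantification. Then screen your other sugars using the better single activation.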